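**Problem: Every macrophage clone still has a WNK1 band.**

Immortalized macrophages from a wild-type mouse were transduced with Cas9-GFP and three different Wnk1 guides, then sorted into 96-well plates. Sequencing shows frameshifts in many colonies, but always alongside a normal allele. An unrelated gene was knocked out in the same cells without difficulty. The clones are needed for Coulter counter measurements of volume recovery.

**Likely cause:** The frameshifts show that the guides cut. Cells losing both alleles, however, cannot properly restore chloride and potassium, and probably die through NLRP3-driven pyroptosis. Sorting sooner or rescuing small colonies leaves that pressure in place.

**Remedy:** Replace the parent with a line deficient in NLRP3, ASC or caspase-1. You can also delete one of these yourself and confirm that IL-1β release after LPS plus nigericin is gone. Repeat the Wnk1 editing and screen 30–40 clones, expecting about one null per five. Verify by sequencing and by blotting from a gradient gel with overnight cold transfer. Size the nulls against control clones of the new parent, checking propidium iodide uptake to exclude swelling from cell death. Do not substitute your heterozygotes, which retain WNK1 function.

**If the inflammasome is required:** Use primary macrophages from homozygous floxed Wnk1 LysM-Cre mice, which need no cloning.

**Confidence:** This explanation is inferred from limited evidence. To check it, edit both parents side by side and compare initial cutting with final null yield.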